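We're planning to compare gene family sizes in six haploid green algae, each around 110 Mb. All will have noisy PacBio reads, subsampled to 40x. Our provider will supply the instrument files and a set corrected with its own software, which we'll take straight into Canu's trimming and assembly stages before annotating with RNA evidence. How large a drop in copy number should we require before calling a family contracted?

Unequal depth often confounds such counts, but your subsampling removes that difference.

Before choosing a threshold, look at the handover between the provider's software and yours. When a program is entered partway through, it applies its usual acceptance rules to material that it didn't prepare. Useful data may then be discarded, even though they would serve another program perfectly well.

This is probably why Canu does so badly on reads from the corrector CONSENT. For genomes near your size, contiguity can drop some 13- to 30-fold, and a third of the assembly can vanish, although miniasm assembles the same reads well. The evidence is thin and concerns only that corrector, so I can only suspect your provider's. But if it behaves similarly, missing sequence will look like lost genes, and no threshold will reliably separate the two.

Make Canu on uncorrected reads your default. For one alga, also assemble the provider's corrected set, using the whole real dataset, since small or simulated genomes can mislead. Compare total length and length in contigs over 50 kb with 110 Mb. If the provider's route is harmless, it should match full Canu on both, and if it collapses, drop it without spending time on Canu's parameters. Should you try miniasm, compare correcting first with assembling raw reads and polishing, because it too can fragment after correction. Then put all six through the best complete pipeline, and set your threshold only on assemblies that approach their expected size.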